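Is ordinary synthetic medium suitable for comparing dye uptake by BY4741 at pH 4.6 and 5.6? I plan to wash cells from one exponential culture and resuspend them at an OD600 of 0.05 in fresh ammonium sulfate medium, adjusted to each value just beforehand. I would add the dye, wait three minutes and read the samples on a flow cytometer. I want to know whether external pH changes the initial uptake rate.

Most people would just adjust the usual medium and run the assay, and here that is right. Trouble comes when yeast grows in it for a day or two, pulling the pH toward 3.5. Such cultures call for 2.5 g/L each of ammonium sulfate and urea with dilute citrate-phosphate, which limits drift without slowing growth. Your cells, however, are washed, dilute and in fresh medium for only three minutes. There is too little growth in that time to shift the pH, so keep your medium and measure uptake as planned.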